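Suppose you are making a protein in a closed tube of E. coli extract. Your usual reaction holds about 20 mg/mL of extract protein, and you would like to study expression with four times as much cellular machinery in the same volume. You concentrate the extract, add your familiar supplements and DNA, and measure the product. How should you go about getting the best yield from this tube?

Raise the nucleoside triphosphates, the NTPs, along with the extract. Leave them unchanged and you may get far less protein than before, even after adjusting magnesium. Their optimum climbs as extract gets denser, so a dose that inhibits your everyday reaction can rescue this one. Try your normal dose, double and triple at both extract concentrations, and then retune magnesium around the winner. Expect to regain much of your ordinary yield, but hardly to beat it. The supporting evidence covers few conditions, so check on another day that your own optimum really moves upward.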